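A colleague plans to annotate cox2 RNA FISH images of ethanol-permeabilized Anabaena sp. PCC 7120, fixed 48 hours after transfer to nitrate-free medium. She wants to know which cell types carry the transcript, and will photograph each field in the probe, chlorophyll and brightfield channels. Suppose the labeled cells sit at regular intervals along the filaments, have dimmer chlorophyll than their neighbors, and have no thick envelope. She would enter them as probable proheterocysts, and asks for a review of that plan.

Her reading is sound. Calling late positives proheterocysts goes wrong when the only reason is that they took up label. With this preparation, heterocyst cox2 signal disappears at 24 hours but is back at 48, even in cells that look fully mature, so labeling cannot establish youth. Her call, however, rests on appearance. Reduced pigment points to differentiation, and these cells lack the thick envelope that a mature heterocyst shows in brightfield. She would classify them the same way with the probe channel switched off. She should enter them as probable proheterocysts.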